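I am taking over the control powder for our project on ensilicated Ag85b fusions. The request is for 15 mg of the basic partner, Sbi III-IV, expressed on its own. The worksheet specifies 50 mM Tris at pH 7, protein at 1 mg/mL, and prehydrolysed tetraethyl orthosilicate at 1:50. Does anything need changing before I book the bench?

The project name makes me pause, because acidic Ag85b can give essentially no powder in Tris, even when fused to this partner. For those proteins I would use 50 mM glycine at pH 7.4. My tube, though, contains only Sbi III-IV. Tris captures that protein, and it is released intact, so a different buffer has nothing to fix.

That leaves routine work. I'll add the precursor, note the pH and allow an hour. After checking that a 0.7 µm filter holds the particles, I'll collect the batch, assay the filtrate as usual and dry the solid for 24–48 hours.

For the release check, I'll give 1 mg of powder an hour in 0.5 mL of the Tris buffer plus 0.5 mL of 190 mM sodium fluoride at pH 2.9. I need hydrofluoric acid precautions in place for that. Buffer exchange and checks of recovery, integrity and activity come last.

I'll book the bench and follow the worksheet in Tris.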